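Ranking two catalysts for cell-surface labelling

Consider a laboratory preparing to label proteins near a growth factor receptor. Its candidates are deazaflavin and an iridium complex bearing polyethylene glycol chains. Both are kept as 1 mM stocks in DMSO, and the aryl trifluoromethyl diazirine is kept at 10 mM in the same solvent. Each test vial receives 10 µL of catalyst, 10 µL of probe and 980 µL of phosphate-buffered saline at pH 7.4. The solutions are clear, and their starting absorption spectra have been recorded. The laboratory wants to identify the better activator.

Before comparing catalysts in a common medium, ask whether that medium harms either one. For deazaflavin, trouble arises when a large share of DMSO, such as half the volume, is used to dissolve a hydrophobic rival. Light then drives deazaflavin to convert DMSO into dimethyl sulfone, and the catalyst decays early.

Here the stocks contribute only 20 µL per millilitre, or 2%. Deazaflavin copes with this amount, the iridium complex is dissolved, and the buffer resembles the intended application. A straightforward side-by-side test is appropriate.

1. Prepare one vial per catalyst for each exposure time, together with a dark control for each catalyst. Every vial contains 100 µM probe and 10 µM catalyst.
2. Seal the vials and pass argon through them for 10 minutes. Oxygen would otherwise compete with the probe for the catalyst's triplet state.
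3. Illuminate at 450 nm for 1, 2, 5 or 15 minutes, keeping the distance from the lamp constant.
4. Add 4-(trifluoromethyl)benzoic acid to 100 µM and acquire ¹⁹F NMR spectra. The standard appears near −61.4 ppm, the diazirine near −64.2 ppm and the alcohol product near −76.6 ppm.
5. Divide the diazirine integral by that of the standard. Calling this ratio R, and its dark value R₀, calculate percentage conversion as 100 × (1 − R/R₀).
6. Compare the catalysts at matching times. The brief exposures matter most, since both reactions may have finished by 15 minutes. Should either stall, compare its absorption spectrum with the starting one to check for catalyst loss.

The resulting order can be accepted as the order of activation rates in this buffer, with no allowance for solvent. Finish by labelling a test protein such as albumin in aerated buffer, because two catalysts that both exhaust the probe can still deposit different amounts of label.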